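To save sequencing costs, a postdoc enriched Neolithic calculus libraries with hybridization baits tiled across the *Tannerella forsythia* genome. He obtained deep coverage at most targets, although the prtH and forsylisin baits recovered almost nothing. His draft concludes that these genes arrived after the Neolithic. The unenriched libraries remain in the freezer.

Shotgun sequence the unenriched libraries and establish the species before submitting. Baits also capture close relatives, including *Candidatus* Tannerella abscondita, a frequent resident of ancient calculus that lacks both genes yet maps to *T. forsythia*. Deep capture coverage can thus suggest a later gain of virulence while missing the relative's distinctive genes.

Assemble and bin libraries individually. Cluster adequate genomes with a genus-wide collection at 95% average nucleotide identity, confirming the groups phylogenetically. Then reanalyze the captured reads against every group's representative. Identifications remain provisional wherever assembly fails.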